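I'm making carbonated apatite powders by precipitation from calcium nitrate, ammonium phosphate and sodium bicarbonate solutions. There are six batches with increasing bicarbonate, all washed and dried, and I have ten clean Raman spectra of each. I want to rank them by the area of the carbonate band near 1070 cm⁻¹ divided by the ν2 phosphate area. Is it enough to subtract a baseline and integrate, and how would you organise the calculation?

Yes, ordinary integration suits these samples. It becomes misleading in bone, where organic matrix adds a shoulder near 393 cm⁻¹ that has to be fitted separately and excluded from the ν2 area. Your powders come entirely from inorganic salts and contain no collagen, so there is no such contribution to remove.

1. Remove cosmic-ray spikes and any broad fluorescence, using identical settings throughout.

2. Overlay the six batch averages. Locate the ν2 envelope, which has maxima near 428 and 450 cm⁻¹, and see where it returns to background in the batch with the broadest bands.

3. Draw a straight baseline between flat regions on either side. Around 370–378 and 495–505 cm⁻¹ is a reasonable first choice. Average several points at each end to limit the effect of noise.

4. Integrate the entire envelope above that line, with the same limits for every spectrum. Keep the low-wavenumber tail, since here it belongs to the mineral.

5. Measure the carbonate band above its own local baseline, again with fixed limits. Phosphate ν3 also contributes in that region, so regard the result as an index for ranking. Converting it to weight percent would require standards.

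6. Divide the carbonate area by the ν2 area for each spectrum, and report the mean and standard deviation for each batch. That spread describes variation within a powder. You would need repeat syntheses to judge how reproducible the preparation is.

7. Tabulate the width of the ν1 band near 960 cm⁻¹ alongside the ratio. Carbonate tends to lower crystallinity, which increases the relative ν2 area, so mention any large change in width when interpreting the series.

8. Shift the integration limits by a few wavenumbers and recalculate. If the order of the batches holds, report that ranking. Treat any neighbours that swap places as indistinguishable.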